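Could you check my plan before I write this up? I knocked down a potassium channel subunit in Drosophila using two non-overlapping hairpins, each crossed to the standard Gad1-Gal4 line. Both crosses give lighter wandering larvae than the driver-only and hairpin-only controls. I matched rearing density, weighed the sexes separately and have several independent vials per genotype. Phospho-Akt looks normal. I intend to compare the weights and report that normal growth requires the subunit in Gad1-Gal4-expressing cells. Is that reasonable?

Yes, go ahead. Trouble arises when matching size phenotypes from VGAT-Gal4 and Gad1-Gal4 are credited to the same neurons. Their larval patterns differ and are only partly GABA-positive, and VGAT-Gal4 includes the growth-regulating insulin-producing cells, which then need testing and subtracting even if insulin signalling looks normal. Both your crosses use Gad1-Gal4, which does not label those cells, so there is nothing to subtract. Compare each knockdown with its parental controls within each sex, treating vials as replicates, and keep your proposed wording.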